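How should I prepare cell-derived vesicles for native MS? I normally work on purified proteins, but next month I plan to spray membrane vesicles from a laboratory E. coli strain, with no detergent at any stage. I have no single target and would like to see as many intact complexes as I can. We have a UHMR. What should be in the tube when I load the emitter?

Your first instinct will probably be spotless ammonium acetate, perhaps with a powerful supercharger taken from a liposome protocol. For these vesicles, use ordinary glycerol, the very thing you normally work to remove. Leaving it out costs you a substantial share of the species you could detect.

Once the vesicles are washed, make them up to 5% (v/v) glycerol, with protein near 300 μg/mL and ammonium acetate at 500 mM. Use bare 4–5 μm tips and a platinum wire at 1.2–1.5 kV. Set desolvation to −160 V and the temperature to 300 °C, and hold the collision cell at 5 V for surveys. The source does the releasing, and you can see assemblies of several hundred kilodaltons.

You will mainly get peripheral and normally soluble proteins that are plentiful or ionize well. Deeply buried ones can be present and still give no peak. Stronger agents haven't been ruled out for those, but for the wide survey you describe, load the emitter with the 5% glycerol sample.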